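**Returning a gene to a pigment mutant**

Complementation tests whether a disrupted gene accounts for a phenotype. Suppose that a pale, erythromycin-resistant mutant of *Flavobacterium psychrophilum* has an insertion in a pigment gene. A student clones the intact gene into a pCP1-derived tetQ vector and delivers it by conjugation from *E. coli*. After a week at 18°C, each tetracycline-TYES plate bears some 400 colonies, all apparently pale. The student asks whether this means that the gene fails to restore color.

That conclusion assumes that the colonies received the gene. On tetracycline-TYES, however, the unchanged recipient can produce hundreds of colonies in 6–7 days, regardless of whether the donor carried anything. A crowded plate thus demonstrates neither transfer nor failed complementation. The reason for the leakiness is unsettled, although drug decay and incomplete inhibition are both plausible.

The remedy is a gentamicin vector, which is also usable in erythromycin-resistant mutants.

1. Substitute aac(6′)-aph(2″) for the coding sequence of tetQ, preserving the signals that express it.
2. Perform two matched matings, one with the construct and one with a donor containing no plasmid.
3. Plate both on one batch of TYES with 10 µg/mL gentamicin and look every day. True transconjugants usually need only 3–4 days.
4. Pick while the control is still blank, restreak alongside the mutant and confirm the construct by extraction.

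Judge pigmentation only in confirmed clones. Gentamicin's advantage has been established only narrowly, and the second mating shows whether it holds for the strain at hand.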